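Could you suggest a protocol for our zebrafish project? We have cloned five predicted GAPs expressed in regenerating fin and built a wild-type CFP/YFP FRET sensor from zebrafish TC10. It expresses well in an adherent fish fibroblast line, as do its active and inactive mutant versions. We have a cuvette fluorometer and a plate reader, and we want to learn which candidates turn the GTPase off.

The usual approach is to trypsinize cells for the cuvette, but that alone can drop a nearly fully active sensor to baseline, hiding any GAP effect. This is known for overexpressed TC10 in HEK293T cells, so check your fish line first.

Measure the YFP/CFP ratio R in attached and trypsinized cells, and calculate (R − R_inactive)/(R_active − R_inactive) with mutants prepared each way. If harvesting moves the wild type from near one toward zero, test your GAPs on attached monolayers, read from below. Save suspensions for finding GEFs, which need a low starting signal.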